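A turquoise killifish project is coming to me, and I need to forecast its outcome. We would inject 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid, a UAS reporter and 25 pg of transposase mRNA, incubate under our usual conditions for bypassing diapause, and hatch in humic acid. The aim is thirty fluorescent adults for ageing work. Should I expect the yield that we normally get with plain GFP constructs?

Anyone would ask about embryos stalling in diapause, but our incubation conditions cover that. My concern is that we'd be borrowing a yield from a fairly inert protein and applying it to an active regulator, made everywhere and indefinitely. Identical delivery doesn't guarantee identical survival when the cargo changes. If this activator is harmful, my forecast will be much too high, and I may put the losses down to my needlework.

I can't give a killifish number, but zebrafish give grounds for caution. There, this Gal4-VPR recipe leaves next to no survivors, while most embryos tolerate QF-VPR. The difference tracks the DNA-binding domain and has no known mechanism.

Before promising adults, I'll run both drivers with matching reporters at 1, 3, 7.5 and 15 pg, all with transposase, and follow them past hatching. If the protein is at fault, groups given transposase alone or with a frameshifted driver should stay healthy. A usable fraction near zero will mean redesigning, since extra injections would probably just collect weak expressers. For lifelong carriers, my first alternative will be inducible QF-VPR.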